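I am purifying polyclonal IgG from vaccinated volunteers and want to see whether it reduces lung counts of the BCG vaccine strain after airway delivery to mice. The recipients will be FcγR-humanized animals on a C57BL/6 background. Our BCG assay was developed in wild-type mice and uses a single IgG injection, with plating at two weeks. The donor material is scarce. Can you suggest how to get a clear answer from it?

Find the right harvest date before spending any donor IgG. With M. tuberculosis, untreated humanized mice can show lower lung counts than wild-type mice at two weeks and draw level at around four. A similar dip with BCG could hide protection. That finding has limited support and may not extend to BCG, so measure your own baseline.

First, inoculate untreated mice of both strains in one session, and plate seven or eight per strain at two, three and four weeks. Take the earliest date when humanized counts are close to wild-type counts and well clear of the detection limit. Pencil in day 21 until you know.

Next, use the humanized animals' standard deviation to calculate group size as 16 × (SD/difference)², in log10 CFU, for roughly 80% power.

For a three-week experiment, reserve enough immune and control IgG for injections on days −1 and 10. Polyclonal material will need its own dose. Anti-human responses are generally expected only at four to five weeks, but compare baseline and harvest titers to check.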